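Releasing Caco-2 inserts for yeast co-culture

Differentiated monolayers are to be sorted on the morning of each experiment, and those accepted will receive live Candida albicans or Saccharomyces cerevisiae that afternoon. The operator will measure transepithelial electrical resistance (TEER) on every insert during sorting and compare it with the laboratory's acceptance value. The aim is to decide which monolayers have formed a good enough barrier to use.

Sort the inserts by TEER as usual. Resistance becomes misleading once live yeast are on the cells, when it rises for about six hours even if junctions are opening, and dye flux with staining or blots is needed. The morning readings precede any contact with yeast, so they are a valid basis for acceptance.

1. Disinfect the electrode and rinse it in sterile medium, to avoid carrying microbes or disinfectant into the wells.
2. Bring all inserts to the same temperature and medium volume, because both affect the reading.
3. Measure a cell-free insert, so that the resistance of the membrane and fluid can be removed.
4. Read each monolayer with the electrode in the same position and clear of the cells, since a scratch creates a leak.
5. Subtract the blank and multiply by membrane area, which gives Ω·cm² for comparison with the acceptance value.
6. Discard inserts that fall short, and distribute the rest evenly among the afternoon's treatment groups.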